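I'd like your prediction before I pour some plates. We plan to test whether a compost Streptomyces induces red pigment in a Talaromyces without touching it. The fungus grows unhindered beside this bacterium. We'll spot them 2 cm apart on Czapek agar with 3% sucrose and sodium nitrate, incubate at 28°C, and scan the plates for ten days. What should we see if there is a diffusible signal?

Most people would worry about the Streptomyces poisoning its neighbour, but your fungus's unhindered growth disposes of that. I'm more interested in how large a population will be drawing on one small source. When demand rises against a fixed supply, a real response can fall below detection. Something similar probably happens when microscopists tag DNA breaks with fluorescent nucleotides: natural nucleotides take up the available ends, and some breaks stay invisible.

Your scarce commodity would be the signal, and the competitors would be the hyphae themselves, since Czapek agar supports plenty of them. You may see little colour and wrongly dismiss a working signal. Aspergillus nidulans behaves this way even on minimal medium, possibly from too little inducer per cell, though I can't promise that Talaromyces will.

To find out, add plates that keep the fungus sparse. Per litre, use 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ in agar with no added carbon or nitrogen. Cut two 15 mm wells, fill each with its occupant's growth medium, and try several separations. Make sure that the fungus alone spreads outward and stays pale. If thick growth is hiding a response, the thin mycelium should redden on the bacterial side before contact.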